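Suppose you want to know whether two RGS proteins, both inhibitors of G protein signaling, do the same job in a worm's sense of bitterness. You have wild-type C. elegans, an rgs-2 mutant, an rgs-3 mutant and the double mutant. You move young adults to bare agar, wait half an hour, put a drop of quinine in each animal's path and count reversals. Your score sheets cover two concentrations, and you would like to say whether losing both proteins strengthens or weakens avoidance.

Those sheets could give you the wrong direction. Off food, these mutants switch from seeming defective to being hypersensitive, the singles by roughly 30 minutes and the double around 45 to 60. An equal wait catches them at different stages. So test all four strains at 10, 30, 45 and 60 minutes, using fresh animals with buffer, 1 mM and 10 mM quinine. Subtract the wild-type fraction responding at each time and dose, and compare whole curves. The evidence for these timings is narrow, so keep going if your curves are still rising.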